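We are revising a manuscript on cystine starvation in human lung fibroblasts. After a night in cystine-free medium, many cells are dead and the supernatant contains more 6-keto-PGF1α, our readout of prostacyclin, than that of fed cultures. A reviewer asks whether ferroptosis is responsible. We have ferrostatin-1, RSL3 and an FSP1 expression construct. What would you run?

Most people would add ferrostatin-1 to the starved cells and look for a return to the fed level. That can mislead, because the drug can also turn down prostaglandin release in unstressed cells. Imagine that starvation quadruples output while the drug leaves any culture with a quarter of its output. The bars would match although starvation still had its full effect. The evidence for such suppression comes from mouse fibroblasts, so find its size in yours.

First, grow fed and starved cells, each with and without ferrostatin-1. Incubate both medium formulations without cells beside them. Hold serum and duration constant, and document cell numbers and death in each independent repeat.

Second, compare the two fed groups, making sure that the drug-treated one is still quantifiable. If the drug makes essentially no difference there, the conventional interpretation is safe.

Third, work out the starved-to-fed ratio separately with and without the drug. This is your main answer to the reviewer. Test the starvation-by-drug interaction by two-way ANOVA on logged concentrations, and give absolute values and confidence intervals. A ratio that clearly shrinks to around one shows a block beyond basal suppression. A ratio that persists leaves the role of ferroptosis undecided.

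Fourth, speak of net release only if starved supernatant exceeds both fed supernatant and its matching cell-free medium. Cultures that die stop clearing oxylipins from the medium, which can resemble secretion.

Fifth, measure 6-keto-PGF1α after RSL3, and test FSP1 overexpression against uninduced cells carrying the same construct. FSP1 and ferrostatin-1 each prevent peroxidation and death together, so you cannot assign the effect to death itself.

Finally, if the manuscript claims that other forms of death lack this response, test them with triggers that avoid TNF, since TNF can stimulate prostaglandin production on its own.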